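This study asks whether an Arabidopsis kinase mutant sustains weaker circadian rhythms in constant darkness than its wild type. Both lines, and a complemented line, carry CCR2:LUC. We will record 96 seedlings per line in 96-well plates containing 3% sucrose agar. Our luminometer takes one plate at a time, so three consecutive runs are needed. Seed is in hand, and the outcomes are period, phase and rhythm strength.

The main design requirement is that no loaded plate waits. Loading everything together would be convenient, but extra light/dark cycles in the wells can damp later rhythms and delay phase by about an hour each over the first three. A three-day wait can leave roughly a quarter of seedlings without a fit, which could mimic or obscure a mutant defect.

1. We will sow separately for each run and finish entrainment on growth plates. Six-day-old seedlings will be transferred late in the light period and recorded from that dusk.

2. Every plate will carry all three lines, loaded in one session. We will log transfer and start times to confirm equal stays.

3. Should a follow-up treatment require cycles in the wells, we will first test solvent controls given zero, one, two and three cycles, all the same age at recording. We will adopt the shortest workable stay and divide the required number of fits by the fraction fitted to obtain the number to load.

4. All traces will be fitted over hours 24 to 120 by FFT nonlinear least squares. The second circadian peak will define phase, and the standard deviation of period will define precision.

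5. For each line, we will report the percentage of failed fits and the mean relative amplitude error (RAE) of fitted seedlings. Since that mean omits the weakest rhythms, our primary measure will be (sum of fitted RAEs + number of failures) / total seedlings. Higher values mean weaker rhythms.

6. Before attributing a difference to genotype or treatment, we will check these measures and trace damping against days in the wells. If controls decline, an apparent treatment benefit may partly reflect protection from that decline.

The effect of waiting is unexplained, and the evidence comes from one laboratory and mainly one reporter. We will run the pilot in step 3 before assuming it applies in constant light, without sucrose or in larger vessels.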